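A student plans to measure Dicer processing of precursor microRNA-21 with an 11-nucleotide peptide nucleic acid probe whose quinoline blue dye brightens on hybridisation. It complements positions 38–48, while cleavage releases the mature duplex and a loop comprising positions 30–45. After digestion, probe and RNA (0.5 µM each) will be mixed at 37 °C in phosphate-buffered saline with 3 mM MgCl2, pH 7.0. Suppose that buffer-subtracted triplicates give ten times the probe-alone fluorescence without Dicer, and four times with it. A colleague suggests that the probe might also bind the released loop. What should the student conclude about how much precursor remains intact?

The simple calculation assigns probe-alone fluorescence to fully cleaved RNA. The fraction intact is then (4 − 1)/(10 − 1), or one third. This assumes that the products do not brighten the probe.

Cleavage, however, leaves most of the binding site in one piece. Positions 38–45, eight of the eleven target nucleotides, remain together in the released loop. The other three lie in the mature duplex and are too few to bind alone. Eight base pairs would be marginal for a DNA probe at 37 °C, but peptide nucleic acid binds RNA considerably more tightly. At 0.5 µM of each partner, a dissociation constant of 1 µM would give roughly 27% occupancy, and 0.1 µM roughly 64%. Such affinities are plausible for this length. Release may also make the site more accessible, since the probe no longer has to invade the top of the hairpin stem.

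Binding need not produce full brightness. Quinoline blue responds to local stacking, so a dye within the eight paired positions could light up well, whereas one at the junction or in the overhang might respond weakly. Its position is not given. Even so, the loop needs to produce only a third of the precursor's fluorescence increase to explain the entire remaining signal. The colleague's concern is therefore large enough to change the interpretation.

The student should conclude that substantial processing has probably occurred, but should not report that one third remains intact. Assuming an approximately linear response, one third is an upper estimate, and complete cleavage fits the data too. The deciding control is 0.5 µM synthetic loop plus mature duplex, measured with probe in the same mixture containing inactivated Dicer. If this gives P times the probe-alone signal, the intact fraction is approximately (4 − P)/(10 − P). A denaturing gel of the digest would check that value directly.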